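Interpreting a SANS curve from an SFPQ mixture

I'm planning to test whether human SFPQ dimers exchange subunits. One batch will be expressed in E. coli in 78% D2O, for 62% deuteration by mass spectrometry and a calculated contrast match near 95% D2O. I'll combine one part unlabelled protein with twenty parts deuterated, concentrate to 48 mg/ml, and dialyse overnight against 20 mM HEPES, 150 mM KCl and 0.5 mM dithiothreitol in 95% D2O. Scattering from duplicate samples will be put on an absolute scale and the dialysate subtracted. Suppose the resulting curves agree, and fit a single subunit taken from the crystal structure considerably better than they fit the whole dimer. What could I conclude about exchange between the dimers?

Let's draw the two possibilities. Without exchange, the unlabelled protein stays in pairs and we see whole dimers. With random exchange, about 95% of unlabelled subunits acquire a nearly invisible partner and we see single subunits. Now imagine we announce exchange and are wrong. What could both duplicates have hidden?

We could be seeing free monomers, since the curve cannot tell an invisible partner from an absent one. But SFPQ has an extensive, intertwined dimer interface, and at 48 mg/ml we have roughly millimolar subunits. Wholesale dissociation is very unlikely.

Next, our match point is calculated, and the deuterated protein is in twentyfold excess. Missing by three percentage points of D2O leaves roughly 6% of the unlabelled contrast. Squaring that and multiplying by twenty gives about 7% extra scattering, with cross terms potentially adding more. That matters for detailed fitting, especially if SFPQ clusters at this concentration and salt. However, it would mostly add the signature of dimers or larger assemblies, making exchange harder to see.

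Finally, the dialysate lacks the protein's own hydrogen, so subtraction leaves a flat incoherent background, perhaps 5–10% of the forward intensity. That could favour a smaller model at high q, but a fitted constant handles it, and it cannot halve the apparent mass.

We could therefore reasonably conclude that the dimers exchange subunits during preparation, leaving most unlabelled chains with deuterated partners. The absolute scale gives us a check independent of shape: at about 2.3 mg/ml unlabelled protein, I(0) should be near the single-subunit prediction, half that for unexchanged dimers. We should use the concentration remaining after dialysis and include any residues missing from the crystal model. We would not learn the exchange rate or mechanism, or whether exchange is equally efficient at cellular concentrations.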